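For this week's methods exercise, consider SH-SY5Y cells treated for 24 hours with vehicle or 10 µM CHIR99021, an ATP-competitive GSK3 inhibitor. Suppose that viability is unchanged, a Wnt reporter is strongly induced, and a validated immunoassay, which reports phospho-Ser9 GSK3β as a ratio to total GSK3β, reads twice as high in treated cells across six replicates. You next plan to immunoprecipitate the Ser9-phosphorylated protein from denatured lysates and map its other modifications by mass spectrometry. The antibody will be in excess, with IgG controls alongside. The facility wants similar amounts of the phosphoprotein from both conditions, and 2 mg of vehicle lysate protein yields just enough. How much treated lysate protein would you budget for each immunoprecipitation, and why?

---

My first instinct is 1 mg, since twice the phosphorylation should need half the lysate. But the assay reports phosphoprotein per unit of GSK3β, and I need phosphoprotein per milligram of lysate. Halving the input works only if total GSK3β per milligram stayed constant, and I have not been given that measurement.

What if it fell? Twenty-four hours is plenty of time for protein abundance to change. A bound inhibitor can alter a kinase's stability, and I know that CHIR99021 suppresses the Tyr216 autophosphorylation that has been linked to GSK3 stability. If the total halved while the Ser9-phosphorylated pool held steady, the ratio would double with no extra material for me to capture. Unchanged viability does not exclude that, and the Wnt reporter would be induced either way. Six replicates only make the ratio more precise.

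The opposing account is that inhibition feeds back on the phosphatases or kinases controlling Ser9, producing a real increase. That is familiar with lithium. CHIR99021, however, works by occupying the ATP site and needs no Ser9 phosphorylation to do so, and I cannot assume it shares lithium's response. I find both accounts plausible, and a mixture of them would not surprise me, so I cannot count on a full doubling.

Could the pulldown itself even things out? With antibody in excess, recovery should follow the amount of target supplied. Denaturation should remove masking by binding partners, and IgG controls handle background. None of that rescues a short input.

The requirement is therefore 1 mg divided by the fraction of total GSK3β remaining. Unchanged abundance means 1 mg, half means 2 mg, and a quarter means 4 mg. Spare lysate costs little, whereas underloading could make modifications seem to disappear with treatment.

I would budget 2 mg of treated protein per immunoprecipitation, with the same for its IgG control. That is a provisional allowance, and I am much surer that 1 mg is unjustified than that 2 mg is exact. I would set the final input from a quantitative phospho-Ser9 blot of both lysates, normalized to total protein loaded.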